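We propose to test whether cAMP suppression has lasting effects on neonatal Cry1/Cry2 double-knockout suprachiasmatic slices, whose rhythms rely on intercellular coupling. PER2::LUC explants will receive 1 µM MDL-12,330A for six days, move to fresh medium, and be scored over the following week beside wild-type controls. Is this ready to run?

The design lets normal tissue vouch for a recovery procedure applied to defective tissue. That assurance can fail, because a weakened system may stay stopped under conditions that restart a healthy one. If these knockouts do so, you will report a lasting effect where there was only a delay.

Bmal1-null slices, which also rely on coupling, usually remain arrhythmic after one washout of this drug and resume after a second, while wild types resume immediately. The cause is unknown, so for Cry knockouts this is only a suspicion.

Please add the check. Record for three to seven days after the first change, transfer to fresh drug-free medium again, and record for at least another week. Give wild-type and vehicle groups identical changes, and report the fraction recovering after each before calling any effect lasting.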